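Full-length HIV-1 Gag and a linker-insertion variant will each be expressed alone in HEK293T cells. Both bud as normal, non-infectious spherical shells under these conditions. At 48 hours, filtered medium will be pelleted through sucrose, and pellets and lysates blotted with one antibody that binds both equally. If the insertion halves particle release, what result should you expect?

Model answer. Uneven transfection is the obvious worry, but the lysates let us correct for expression.

Reading a bulk fraction as one structure is misleading when something else supplies much of it. An assembly-defective Gag deletion can produce a strong pellet band with no recognisable particles, probably through shed membrane, so electron microscopy must precede any claim that a domain is dispensable.

That false positive requires a construct that fails to assemble. Both of these make normal shells in this system, and comparing their yields is a proper use of pelleting.

Calculate 100 × (variant pellet/lysate) / (full-length pellet/lysate). Expect about 50%, and report it as the variant's relative release.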